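To trace where membrane-damaging amyloid clusters originate, biochemists inhibit their formation on existing fibrils and measure the activity lost. However, an inhibitor can also neutralise finished clusters made from free protein, which are then assigned to the wrong route.

Similarly, physiologists use peroxide to link two cysteines in an ion channel and measure the current lost. Peroxide can also inhibit through an unpaired cysteine, possibly by irreversible oxidation, exaggerating the link's effect. In each case, one subtraction contains two actions.

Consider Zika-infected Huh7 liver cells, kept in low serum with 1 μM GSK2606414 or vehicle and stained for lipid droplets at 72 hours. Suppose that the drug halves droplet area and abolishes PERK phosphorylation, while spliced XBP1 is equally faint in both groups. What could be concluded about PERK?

This subtraction could also conceal a second action. If the neighbouring sensor IRE1α favours droplets and is weakened, PERK receives excess credit, as the fibril route does. So far, the droplets are only drug-sensitive.

In infected A549 cells, the drug partly lowers IRE1α phosphorylation at 48 and 72 hours, but not 24, by an unknown route that titration doesn't separate from PERK inhibition. Faint XBP1 splicing offers no reassurance, since there it fades, like ATF4, while the sensors stay phosphorylated.

In Huh7 cells this remains a suspicion. Settle it by blotting phosphorylated and total IRE1α alongside PERK at 24, 48 and 72 hours, with and without drug.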